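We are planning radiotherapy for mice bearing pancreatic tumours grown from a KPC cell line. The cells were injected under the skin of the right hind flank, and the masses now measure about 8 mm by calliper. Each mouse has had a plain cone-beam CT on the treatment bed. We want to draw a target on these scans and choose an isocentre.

The usual approach is to contour the plain scan, and its flaw is that it fails wherever tumour is surrounded by similar soft tissue. Each voxel records X-ray attenuation, so the visibility of an edge depends on the ratio (tumour value − neighbouring value) / noise. More projections reduce the denominator but cannot enlarge the numerator.

For a spontaneous KPC tumour among the abdominal organs, the numerator is nearly zero. Intravenous Fenestra LC given a day earlier helps there, because this liver agent slowly accumulates in the tumour despite poor perfusion.

These tumours, however, lie under the flank skin. Soft tissue sits near 0 Hounsfield units and air near −1000, so their outer surface is already obvious. The base can be followed along the body wall and any intervening fat. The plain scans are therefore sufficient.

Trace the bulge on each slice, close the contour along the underlying muscle, and compare its dimensions with the calliper readings. Add your normal setup margin and place the isocentre in the middle of the mass.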